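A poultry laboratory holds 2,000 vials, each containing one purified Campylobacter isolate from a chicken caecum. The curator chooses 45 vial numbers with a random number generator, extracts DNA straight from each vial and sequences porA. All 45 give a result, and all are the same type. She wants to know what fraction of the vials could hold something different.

Start with how an observation enters the data. Let a fraction p of the vials hold other types. If every vial is equally likely to be chosen, one draw misses those types with probability 1 − p, and n independent draws miss them with probability (1 − p)^n. Setting this to 0.05 gives the upper 95% confidence limit:

p = 1 − 0.05^(1/n).

The argument depends on selection being unrelated to type. That can fail when colonies are picked from plated caecal contents, since an abundant type may grow yet rarely be picked. The limit then applies only to pickable colonies, and composition must be assessed by deep amplicon sequencing of the contents and a whole-plate sweep.

Here the population is the set of vials, random numbers made the choice, and every chosen vial was typed. Behaviour on agar could not affect the draw, so the usual calculation holds. With n = 45, the limit is about 6.4%, and sampling without replacement makes it slightly conservative. The curator can report with 95% confidence that no more than about 130 vials hold another type.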